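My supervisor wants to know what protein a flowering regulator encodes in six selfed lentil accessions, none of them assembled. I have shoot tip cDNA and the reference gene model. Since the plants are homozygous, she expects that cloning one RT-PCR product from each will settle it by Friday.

Homozygous does not guarantee one transcript. Duplicated first exons with different 5′ UTRs can amplify so unevenly that my primer would pick the winning clone. I will therefore start all six with two non-overlapping 5′ UTR forward primers, one near the start codon and one upstream, each paired separately with the same 3′ UTR primer. I will score about twelve clones per tube. If the tubes disagree, or a second form recurs that is not just a splice variant, I must sequence the locus and its upstream DNA and place each form before naming any protein.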